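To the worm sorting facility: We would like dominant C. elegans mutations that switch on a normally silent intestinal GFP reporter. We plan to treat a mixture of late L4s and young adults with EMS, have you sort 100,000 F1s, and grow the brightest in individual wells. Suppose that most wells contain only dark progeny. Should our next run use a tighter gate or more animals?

Before changing either, consider that the screen reads one tissue and breeds from another, in the immediate offspring of parents exposed near maturity. Chemical damage may wait through several cell cycles before being converted into a sequence change. By then an embryo's lineages can have separated, leaving one mutant and another untouched.

Your signal comes from the gut, while your next generation comes from the germline. A bright worm with a dark brood may therefore have been sorted quite correctly. Poor transmission is expected after adult treatment, and less certainly after L4 treatment, probably because the F1s are mosaic. It would be easy to blame instrument noise, but a tighter gate could still admit these animals, and a larger run would collect more of them.

We would next move the EMS treatment to L2, and suggest doing so from the outset. Bleach the culture, hatch the eggs overnight unfed, and treat after about 16–24 hours on food at 20°C. The larvae should be roughly a third of adult length, with no vulval crescent. Send the F1s as many separate pools, counting one line from each as independent. Afterwards, divide the number of candidates with green F2 by the number that were fertile. If stage was the problem, that fraction should rise sharply.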